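Can a stronger treatment leave you with less product? In yeast, nicking DNA on both sides of a repeated gene adds copies of it. Two efficient nicks, however, can add fewer than one efficient nick with a weaker partner, possibly because simultaneous breaks obstruct repair.

Polymer chemists meet something similar when joining acetoacetate-bearing chains with the linker 1,3-diaminopropane. A large surplus gives a material that softens at a lower temperature, probably because linkers attached at one end curl into rings and waste the sites. In both, useful output crests at an intermediate setting.

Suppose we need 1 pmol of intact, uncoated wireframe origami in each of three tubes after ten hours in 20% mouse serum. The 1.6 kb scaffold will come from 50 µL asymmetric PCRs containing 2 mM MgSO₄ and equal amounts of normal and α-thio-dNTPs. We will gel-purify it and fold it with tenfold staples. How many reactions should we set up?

Any estimate assumes that a heavy dose of the protective ingredient helps. The thio share corresponds to nick strength or linker supply, and surviving particles to added copies or joined chains. At 50%, scaffold is still made, but it misfolds and degrades readily, perhaps through weaker pairing. A budget based on PCR yield would leave every tube short.

Survival is best at about 15–20%, and folding already suffers at 35%.

1. Use 160 µM normal and 40 µM α-thio nucleotide for each base.
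2. Anneal normally and check by microscopy. Extra staples won't repair over-substitution.
3. Expect half to survive, against a quarter unmodified, so allow 2 pmol per tube.
4. At 0.3–0.8 pmol per reaction, pool twenty reactions, plus extra for controls and handling losses.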